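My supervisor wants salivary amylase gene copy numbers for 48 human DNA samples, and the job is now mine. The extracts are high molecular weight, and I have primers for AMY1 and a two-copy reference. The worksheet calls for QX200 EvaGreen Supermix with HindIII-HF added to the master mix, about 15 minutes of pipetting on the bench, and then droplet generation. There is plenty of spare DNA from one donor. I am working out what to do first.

I can only count neighboring AMY1 copies if they land in droplets independently. The worksheet assumes that HindIII-HF separates them while I pipette, but in this mix it can leave genomic DNA largely whole at room temperature. I could get believable numbers that are too low. I don't know how low, and the evidence is sparse, so I will test the spare DNA.

After confirming that the sites fall between copies and outside both amplicons, I will mix two 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. They get 15 minutes, one on my bench and one at 37 °C. My gel also needs an undigested lane and a digest in the enzyme's own buffer. I want a smear like that last lane, and I expect only the warm tube to give it. If so, every plate gets that incubation before droplets. If both fail, I will predigest and dilute.

A smear could still conceal joined copies, so I will compare counts with a predigested aliquot. I will also check that warming leaves my blanks unchanged.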